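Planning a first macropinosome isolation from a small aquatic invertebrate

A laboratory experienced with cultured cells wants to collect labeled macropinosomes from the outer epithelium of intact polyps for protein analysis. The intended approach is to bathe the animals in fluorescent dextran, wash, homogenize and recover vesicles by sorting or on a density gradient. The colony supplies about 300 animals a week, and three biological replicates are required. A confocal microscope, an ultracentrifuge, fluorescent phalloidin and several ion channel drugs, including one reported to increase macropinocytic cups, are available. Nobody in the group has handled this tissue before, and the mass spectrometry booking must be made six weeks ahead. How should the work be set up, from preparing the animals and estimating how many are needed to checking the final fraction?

Run a pilot before booking, because yield will determine animal numbers. I am assuming Hydra or something similar, and these are starting conditions.

1. Starve animals for 48 hours to reduce food contamination.
2. Bathe small groups in 1 mg/mL fixable 70 kDa dextran for 5, 15 and 30 minutes. Choose the shortest pulse that labels ectodermal vesicles, excluding gut uptake.
3. Test the drug using both phalloidin and dextran, since extra cups may not close. In intact Hydra, 50 µM gadolinium markedly increases cups but seems to add few filled vesicles, if any. A modest gain is possible, so compare treated and untreated animals in three preparations of about ten per condition. Use the drug only if uptake rises, remembering that it may alter the proteome.
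4. Wash cold and Dounce 100 animals with protease inhibitors. Hydra cells have low osmolarity, so compare roughly 100 and 250 mM buffered sucrose for dextran retention.
5. Clear nuclei and nematocysts at about 500 g, then run a 5 to 25% iodixanol gradient. Sorting is the fallback for poor purity, but yields less.
6. Measure protein in the fluorescent fractions and scale to the facility's requirement, allowing twofold for losses. Base animal numbers on the untreated yield unless the dextran pilot shows a gain.
7. Check for intact, detergent-sensitive fluorescent vesicles and depletion of mitochondrial markers. Process unlabeled animals with dextran added after homogenization to reveal sticking, and analyze the starting homogenate to establish enrichment.

Allow two or three weeks for pilots, then book. Prepare one replicate weekly and freeze the fractions. If 300 animals are insufficient, pool preparations and expand the colony.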